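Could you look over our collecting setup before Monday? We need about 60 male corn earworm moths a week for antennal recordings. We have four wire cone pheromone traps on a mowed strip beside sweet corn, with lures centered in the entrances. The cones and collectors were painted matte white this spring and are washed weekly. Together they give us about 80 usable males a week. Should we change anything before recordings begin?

Earworm catches appear to depend on a trap's brightness against foliage as well as on its lure. That matters when cones are bare gray wire, which tends to catch fewer males and benefits from a white cheesecloth wrap. Your cones and collectors are already white, clean and in the open, so you have no dull surface to correct.

Go ahead with the four traps as they stand. Replace lures on schedule, continue washing, and collect each morning. Track your weekly total, since it will fall as the flight ends.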